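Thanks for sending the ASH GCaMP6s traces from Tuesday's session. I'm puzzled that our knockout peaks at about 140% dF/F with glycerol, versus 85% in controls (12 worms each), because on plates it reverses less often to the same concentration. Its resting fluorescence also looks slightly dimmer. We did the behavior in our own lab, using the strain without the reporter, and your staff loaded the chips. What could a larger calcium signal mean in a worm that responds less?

My first suspicion is the dimmer baseline, since dF/F rises as resting fluorescence falls. A baseline just 23% lower would turn 85% into 140% with an identical absolute peak. Compare background-subtracted baseline and peak fluorescence for each worm, and plot dF/F against baseline. If both genotypes follow one trend, suspect lower resting calcium or background subtraction error. Lower reporter expression alone should largely cancel in the ratio, although it can reduce calcium buffering.

Next, the imaging and behavior used different strains and conditions. Run your plate assay blind on both reporter strains alongside their parents, about 50 worms each over three days, matching age and time off food to the imaging. If the reporter knockout reverses normally, there may be no contradiction.

If both findings hold, the likeliest defect lies after calcium entry, since a large signal in the cell body doesn't guarantee glutamate release. Weak output could also reduce inhibitory feedback onto ASH. Activate ASH with channelrhodopsin at several light intensities, including controls without retinal. Fewer reversals would point to release or the downstream circuit, and ASH-specific rescue would show whether the gene acts in that cell.

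If your gene encodes a signaling inhibitor such as an RGS protein, excess signaling may itself reduce ASH output. Longer off food can restore quinine avoidance in some RGS mutants, though glycerol may differ. Test fresh worms of both genotypes at 10, 30, 45 and 60 minutes, adding a dilute dose. Recovery with hypersensitivity to that dose would fit excess signaling.

Before booking more imaging, compare the first few seconds of the existing traces. Worms reverse quickly, so a slower rise could explain poor avoidance despite a higher eventual peak.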